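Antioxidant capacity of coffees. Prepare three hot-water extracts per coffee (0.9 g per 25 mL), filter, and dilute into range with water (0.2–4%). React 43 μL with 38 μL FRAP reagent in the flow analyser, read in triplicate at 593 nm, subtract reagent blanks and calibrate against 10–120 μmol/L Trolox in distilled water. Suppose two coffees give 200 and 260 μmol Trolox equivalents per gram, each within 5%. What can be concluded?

First we work out what reaches the analyser. With 36 g of coffee per litre, our extracts contain about 7,200 and 9,400 μmol/L Trolox equivalents. At 1% they read 72 and 94 μmol/L, comfortably on the curve. Usable readings therefore come from dilutions of roughly 60- to 500-fold.

Could other coffee constituents change the colour response relative to Trolox in water? Acids could shift the pH, and melanoidins could bind iron or absorb light. At these dilutions, however, the acetate buffer sets the pH, the iron reagent is in excess, and the brown colour contributes little at 593 nm. To erase our difference, we would need one coffee's response inflated by about 30% relative to the other's. That is implausible for two similar, highly diluted matrices.

We might also wonder about timing, because coffee polyphenols keep reducing iron after Trolox has finished. That makes the absolute values depend on the read time, but the analyser gives both coffees the same interval, and their main reductants are similar, so it is unlikely to upset the ranking.

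Taking the stated uncertainty at its extremes, we have 190–210 against 247–273 μmol/g, which remain well apart. We can conclude that the second coffee yields about 30% more hot-water-extractable ferric-reducing capacity, or 60 μmol Trolox equivalents more per gram, under these conditions. That is a sound comparison of antioxidant capacity as FRAP defines it, although it does not identify the compounds responsible or measure a benefit to the drinker.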